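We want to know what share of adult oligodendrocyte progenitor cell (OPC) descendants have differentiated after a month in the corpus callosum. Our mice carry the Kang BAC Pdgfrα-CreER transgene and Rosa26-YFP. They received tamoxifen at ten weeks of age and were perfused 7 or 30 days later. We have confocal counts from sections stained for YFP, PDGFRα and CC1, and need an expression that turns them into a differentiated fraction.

Tamoxifen switches on a heritable label. If labeling begins in OPCs, any labeled oligodendrocyte must descend from one.

That premise can fail when the Kang driver is paired with Tau-mGFP, where widespread, seemingly nonspecific labeling calls for tracing with Rivers Pdgfrα-CreERT2 instead. These mice carry Rosa26-YFP, with which Kang is specific, so ordinary counting applies.

Labeled lineage cells comprise P progenitors (PDGFRα-positive), M oligodendrocytes (CC1-positive) and T transitional cells between those stages. The oligodendrocyte fraction is therefore M/(P + T + M). Calculate it for each mouse at day 30, using day 7 as the early reference.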